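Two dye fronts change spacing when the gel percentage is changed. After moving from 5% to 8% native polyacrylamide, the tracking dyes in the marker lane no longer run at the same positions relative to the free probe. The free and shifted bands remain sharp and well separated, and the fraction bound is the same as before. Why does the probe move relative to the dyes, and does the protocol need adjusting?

This is normal, and the protocol doesn't need adjusting. Sharp, well separated bands and an unchanged fraction bound show that the assay is working at both percentages.

The probe moves relative to the dyes because a tighter gel doesn't slow everything equally. Bromophenol blue and xylene cyanol are small molecules whose mobility depends largely on their charge, with comparatively little sieving. A DNA duplex is much larger, so it is held back more as the pores shrink. Each dye therefore runs alongside a shorter piece of DNA in the higher percentage gel. The two dyes also respond somewhat differently from each other, so their spacing changes too.

As a rough guide for native gels in TBE, bromophenol blue runs with about 65 bp at 5% and 45 bp at 8%, while xylene cyanol runs with about 260 bp and 160 bp. A 50 bp probe could thus run just ahead of bromophenol blue in one gel and just behind it in the other. The exact positions depend on the buffer, the ratio of acrylamide to bisacrylamide and any label on the probe, so treat the dyes as indicators of progress rather than size standards.

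The only thing to update is your cue for stopping the run. Note where bromophenol blue sits on an 8% gel that gave good separation, along with the voltage and time, and stop there in future. If you image by fluorescence, keep the dyes in the marker lane, because they can fluoresce or mask signal where they overlap a band. Orange G is a useful substitute if you ever need dye in the samples.

Either percentage is fine to keep. The 8% gel is easier to handle and suits short probes and small complexes, while 5% runs faster and lets large complexes enter more readily. Pick one and use it for the rest of the series so that the images are easy to compare.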